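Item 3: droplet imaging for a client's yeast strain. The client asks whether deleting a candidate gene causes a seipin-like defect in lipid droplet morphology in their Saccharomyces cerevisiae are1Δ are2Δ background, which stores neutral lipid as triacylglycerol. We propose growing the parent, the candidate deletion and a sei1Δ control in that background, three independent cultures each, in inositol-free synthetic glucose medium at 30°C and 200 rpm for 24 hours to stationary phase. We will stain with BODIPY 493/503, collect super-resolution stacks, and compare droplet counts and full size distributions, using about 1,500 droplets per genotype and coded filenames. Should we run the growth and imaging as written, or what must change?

What we will record is the number and size of BODIPY-stained objects, while the client wants to know whether losing the gene resembles losing seipin. The first link is whether our conditions let that defect show. Seipin mutants tend toward clusters of small droplets when inositol is plentiful and toward fewer, supersized droplets when it is absent. Inositol-free medium therefore favors the form that is easiest to resolve, and stationary cells will have accumulated plenty of neutral lipid.

Could the background hide it? Removing Are1 and Are2 eliminates steryl esters, but Dga1 and Lro1 still make triacylglycerol, which is enough to build droplets, including oversized ones. BODIPY stains that core well. The baseline may differ from wild type, but the parent and sei1Δ control share the background, so we will see what seipin loss looks like in exactly these cells.

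Droplet size could also change through growth state alone. A deletion that badly impaired growth without inositol would complicate the comparison, but we have no reason to expect that here, and a stalled culture would be obvious at harvest. Modest differences in growth rate matter less by 24 hours, when the cultures should have exhausted their glucose.

Then there is what the numbers pool. A mean diameter could conceal a mixture of tiny and giant droplets, but we are comparing full distributions alongside counts. Super-resolution stacks limit the merging of neighbors and avoid sizing droplets from off-center slices. About 500 droplets per culture should reveal a substantial large-droplet tail, three independent cultures show whether it repeats, and coded filenames keep our expectations out of the measurements.

We should run the growth and imaging as written. I am confident that these conditions will separate sei1Δ from the parent and give a fair test of whether the candidate deletion produces a seipin-like morphology.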